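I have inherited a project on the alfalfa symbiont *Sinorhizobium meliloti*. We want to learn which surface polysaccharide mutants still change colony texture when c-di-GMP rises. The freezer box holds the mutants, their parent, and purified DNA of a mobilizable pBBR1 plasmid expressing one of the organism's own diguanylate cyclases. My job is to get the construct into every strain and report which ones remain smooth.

My conclusions will rest on colonies failing to change, which is also what a broken plasmid would produce. Neither resistance nor colony PCR excludes that. In *Pseudomonas putida*, pBBR1 plasmids carrying the cyclase rup4959 reportedly rearranged with electroporation but survived conjugation intact. That is one laboratory's observation with another gene and host, so here triparental mating is simply cheap insurance.

I will wash together 0.75 mL each of recipient, *E. coli* donor and pRK600 helper, then incubate them overnight at 30°C as a 50 µL spot on a filter over nonselective agar. Next I will resuspend and plate dilutions, selecting for the plasmid and against *E. coli*. I cannot assume the *Pseudomonas* counterselection, nitrofurantoin, suits my recipient, so I need a drug it tolerates and plates on which each parent alone fails.

Wild-type and empty-vector matings will tell me when to score, and I will examine at least 50 exconjugants per strain. Anything smooth gets its plasmid sequenced, then is cured, remated and rescored. I will name a gene only after complementation.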